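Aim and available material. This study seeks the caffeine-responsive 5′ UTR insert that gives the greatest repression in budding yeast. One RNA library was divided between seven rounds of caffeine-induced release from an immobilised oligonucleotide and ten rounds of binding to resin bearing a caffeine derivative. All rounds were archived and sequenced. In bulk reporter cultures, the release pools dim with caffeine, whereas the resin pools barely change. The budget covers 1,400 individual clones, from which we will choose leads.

Primary endpoint. Each arm will be judged by its best confirmed clone. Bulk response would favour the Capture-SELEX arm, although that arm depletes aptamers with internally paired docking sequences regardless of their regulatory strength. Such aptamers may persist among the many non-switching binders from the column. No pool will be dropped for a flat average, and no candidate for few reads.

Allocation. After presorting for expression without caffeine, we will measure 100 clones from each of capture rounds five and seven and column rounds six, eight and ten. Provided capture hits are recurring, the remaining 900 will come from the last two of those column pools. By n ≈ 3/f, this gives about 95% probability of sampling a switch present at a third of a percent.

Scoring. Fold regulation equals the reporter-to-constitutive fluorescence ratio without caffeine divided by that ratio with caffeine. Outliers will undergo retransformation, titration and specificity tests, followed by closing-stem optimisation.

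Interpretation. The precedent for a column-derived winner is narrow, so we do not assume one. Column hits will be assayed for hybridisation to the capture oligonucleotide to establish whether capture could have recovered them.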